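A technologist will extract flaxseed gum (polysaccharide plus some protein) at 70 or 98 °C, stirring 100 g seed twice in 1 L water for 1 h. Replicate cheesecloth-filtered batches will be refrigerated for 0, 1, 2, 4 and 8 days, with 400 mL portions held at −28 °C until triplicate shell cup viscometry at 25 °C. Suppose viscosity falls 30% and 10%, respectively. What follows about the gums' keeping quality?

The gum extracted at 98 °C keeps its viscosity better under refrigeration, retaining about 90% over eight days, against 70% for gum extracted at 70 °C.

Viscosity depends strongly on polysaccharide chain length, so even limited cleavage thins the solution. Near-boiling extraction probably inactivates more seed enzymes and microbes, although viscometry alone does not establish that mechanism or microbiological safety.

Could freezing explain the losses? Ice formation concentrates polymers and can alter their association, but every portion, including day zero, is frozen and thawed once. Each gum is compared with its own frozen baseline, so a freezing effect largely cancels even if the two gums respond differently. A few days more or less at −28 °C should change very little. What distinguishes the portions is their time in the refrigerator, and the decline is reasonably attributed to that.

The hotter extract is thus the more stable thickener, whichever was thicker initially, while the 70 °C extract should be used promptly.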